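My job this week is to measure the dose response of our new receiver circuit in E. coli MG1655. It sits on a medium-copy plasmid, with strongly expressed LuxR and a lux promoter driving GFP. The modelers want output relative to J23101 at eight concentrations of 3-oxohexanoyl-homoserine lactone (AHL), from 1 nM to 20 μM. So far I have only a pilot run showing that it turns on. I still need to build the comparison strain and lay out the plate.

Every point on this curve will come from two cultures making GFP, with one production rate divided by the other. The point rises if the receiver speeds up, but it also rises if the reference slows down. That matters here because J23101, although called constitutive, can be repressed by LuxR and AHL together. The loss can show between 10 nM and 1 μM and reach roughly three quarters at my top dose. Losing a fraction r multiplies the ratio by 1/(1 − r), so dosing both strains alike could hand the modelers a curve that is too tall and the wrong shape.

Here is my plan.

1. I'll put J23101 on the receiver's backbone with the same GFP, ribosome binding site and promoter–reporter junction.
2. I'll keep the LuxR cassette in the same position, because at medium copy its burden alone might halve output.
3. I'll give the reference wells solvent and no AHL. This is the choice that matters most.
4. I'll subtract backgrounds from fluorescence F and optical density OD, then average S = (dF/dt)/OD over exponential growth.
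5. I'll calculate Relative Promoter Units as S(receiver at each dose)/S(solvent reference). All eight doses share that denominator, and the report will give its LuxR and AHL status.

The repression rests on slim evidence and has no known mechanism, so I can't borrow a correction factor. Instead I'll add a diagnostic block with J23101, with and without LuxR, each with and without AHL, and treat PlacIQ the same way. In the LuxR strain, r = 1 − S(with AHL)/S(without AHL). A drop that needs both components and spares PlacIQ is specific, whereas a drop in both promoters points to a global effect. Healthy growth would exclude neither repression nor burden.

I should also look up what drives luxR. If it is J23101, J23102 or J23104, that promoter needs the same check.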